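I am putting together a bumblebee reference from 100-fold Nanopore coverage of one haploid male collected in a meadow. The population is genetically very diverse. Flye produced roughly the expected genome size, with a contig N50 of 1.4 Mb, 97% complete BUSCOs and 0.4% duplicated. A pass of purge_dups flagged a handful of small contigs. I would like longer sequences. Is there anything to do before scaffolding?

Extra work is warranted when two divergent haplotypes in the sequenced individual fork the assembly graph, leaving duplicates and breaks after a purge. In that case, you would remove reads assigned to the redundant allelic contigs, reassemble until none were flagged, and keep the best round.

Your male is haploid, however. Whatever the diversity of his population, his reads contain only one haplotype, which agrees with your assembly size and low duplication. Filtering has no alternative allele to remove and could cost you real sequence.

Go ahead with ordinary finishing. Inspect the flagged contigs before deleting any, since they may be repeats or true paralogs. Screen for contaminants, and look at the Flye graph and read depth near contig ends, where repeats or coverage gaps are the likely causes of breaks. Scaffold with your long reads, accepting joins supported by several reads anchored in unique sequence on both sides. Fill the gaps that reads span, and polish. Finally, rerun BUSCO with the same settings and check that reads align consistently across the joins.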